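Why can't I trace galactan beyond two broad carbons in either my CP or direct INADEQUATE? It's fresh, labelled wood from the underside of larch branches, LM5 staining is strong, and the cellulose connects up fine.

Most likely the other carbons are buried under cellulose. Branch undersides form compression wood, whose galactan can be fairly rigid and disordered even when fresh, giving broad lines in both INADEQUATEs. Extra water is unlikely to help.

Run identical CP-PDSD spectra on this and low-galactan wood from the upper side, with 30 ms mixing to keep transfer mostly within residues. Take slices at galactose C4: 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Subtract upper from lower, scaled on cellulose at 89 ppm, and trust only peaks that stay put as you vary the scaling. Expect backbone C1 near 105, C2, C3 and C5 near 73, 74 and 75.5, and C6 near 62 ppm. The upper side contains some galactan, so don't quantify from the difference.

Larch may differ from pine, so check beforehand for C4 in 1D CP and 2 s direct spectra, then add a spin echo matching your total INADEQUATE transfer time.

1. If it survives but is broad, go with PDSD. If it is sharp in the direct spectrum, revisit that INADEQUATE with less line broadening, working outwards from C4 at double-quantum shifts around 153 to 154 ppm. The similar C2 and C3 shifts weaken their correlation.
2. If it disappears, relaxation contributes. PDSD needs no echoes, or you can shorten each half-echo to about 1.5 ms and optimise decoupling on that peak. Warming by 15 to 20 °C may sharpen any mobile fraction.
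3. If it is weak even without the echo, repeat direct excitation with a 20 to 30 s delay to exclude saturation, and measure galactose by hydrolysis. LM5 shows accessible epitope rather than amount, and wood formed before labelling will stain but give little signal.

If the chain still won't connect, assign an alkali extract by solution HSQC and compare its shifts.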